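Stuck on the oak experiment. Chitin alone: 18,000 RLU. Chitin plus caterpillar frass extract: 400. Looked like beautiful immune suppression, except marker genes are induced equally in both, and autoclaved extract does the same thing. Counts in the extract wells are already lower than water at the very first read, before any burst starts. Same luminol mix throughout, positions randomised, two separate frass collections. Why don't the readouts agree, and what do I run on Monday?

My best bet is that the extract is quenching the assay. Counts are low before any burst, the genes respond normally, and heat-stable oak phenolics in frass could scavenge peroxide, inhibit peroxidase or absorb the light.

On Monday I'll run wells without leaf, containing luminol mix and 10 µM peroxide, with water or extract at working strength and in threefold dilutions. A comparable drop would confirm interference. Alongside, I'll test extract cleared with PVPP, where recovery would implicate phenolics. If that fails, I'll try a desalting column or dialysis (3.5 kDa cut-off), keeping the large molecules. Dialysis can relieve quenching by caterpillar regurgitant, but frass may differ and small active compounds would be lost too, so I'll recheck with peroxide and keep some crude extract.

Then I'll pretreat discs with extract or water, rinse well and add chitin, spiking spare wells with peroxide to check for carryover. Suppression is only worth pursuing if the burst stays low while the spike reads normally. Until then, I'll trust the genes.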